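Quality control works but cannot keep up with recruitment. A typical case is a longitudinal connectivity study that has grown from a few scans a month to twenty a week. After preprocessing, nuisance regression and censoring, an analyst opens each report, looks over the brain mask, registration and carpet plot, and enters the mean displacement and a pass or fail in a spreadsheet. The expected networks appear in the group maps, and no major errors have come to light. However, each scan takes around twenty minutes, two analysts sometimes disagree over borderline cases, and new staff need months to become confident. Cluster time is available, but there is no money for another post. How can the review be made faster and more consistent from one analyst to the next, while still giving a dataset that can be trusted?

Automate the measurements and sort scans into pass, review and fail, so that analysts spend their time on the uncertain ones. Your existing decisions give you the data to calibrate this.

- Have the cluster run MRIQC on arrival and collect mean displacement, retained minutes, number of censored frames, proportion retained, DVARS, temporal SNR, mask coverage and registration overlap into one table. This also removes manual entry.
- Set written limits. A reasonable start is to pass scans with mean displacement below 0.2 mm and no outlying metrics, fail those above 0.5 mm or with under five minutes retained, and review the rest. Adjust for your population and TR.
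- Give passing scans a one-minute look at a fixed montage of mask, registration and carpet plot, since metrics can miss spatial faults. Fully review a random tenth as well.
- For borderline scans, use a one-page checklist with example images and a reason code. Have two people rate them independently, blind to group and outcome, and add each settled disagreement to the examples.
- Train new staff on 30 to 50 agreed cases, and check agreement every few months, aiming for a kappa of about 0.8.

Before switching, tune the rules on part of your archive and test them on the rest, keeping each participant's visits together. The error that matters most is a previously failed scan that now passes. Then run both systems side by side for two or three weeks. If too many bad scans get through, widen the review band. A trained classifier is worth trying only if simple rules still leave too much to review and you have plenty of labelled failures.

If a quarter of scans need full review, routine checking should fall from nearly seven hours a week to about three. Because the study is longitudinal, freeze the software versions, apply the final rules to all earlier visits, and plot the metrics by date to catch scanner drift.

Before each analysis, have the cluster correlate every connection with mean displacement, censored frames and proportion retained, using one visit per person. Heavily censored scans can have ordinary motion in their remaining frames yet biased connectivity. If any set of correlations departs clearly from that given by shuffling participants, revisit the denoising or your limits.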